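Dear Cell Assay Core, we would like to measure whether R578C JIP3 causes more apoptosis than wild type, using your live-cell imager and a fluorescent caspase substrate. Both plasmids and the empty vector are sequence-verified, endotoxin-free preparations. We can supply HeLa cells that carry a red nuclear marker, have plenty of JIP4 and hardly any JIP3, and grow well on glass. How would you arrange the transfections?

Dear colleagues, the usual fear in a death assay is that dirty DNA will do the killing, but your endotoxin-free preparations make that unlikely.

What affects our layout is that your cells have a stand-in for the protein they lack. With a stand-in at work, restoring the normal protein may create a surplus, and the control can die along with the test sample.

Surplus activity is still only the likely explanation, but wild-type JIP3 does cause apoptosis in HeLa while its paralog JIP4 is there. You would see death with both constructs and could miss the variant's gain of function entirely.

We therefore propose testing each of your three plasmids with and without JIP4 knockdown. The day after plating at about 70% confluence, we will apply control or JIP4 siRNA at 7.5 nM with RNAiMAX. Plasmids follow 24 hours later, at 1 µg/mL with Lipofectamine 2000 overnight, and we will score survival and caspase signal after 24 hours of recovery. These doses may need adjusting to keep the depleted vector wells healthy. Please send a second JIP4 siRNA to check specificity, and antibodies to confirm depletion and matched JIP3 in parallel wells. After normalising to the corresponding vector wells, we will test whether knockdown opens a gap, with wild type back at baseline and R578C still toxic.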